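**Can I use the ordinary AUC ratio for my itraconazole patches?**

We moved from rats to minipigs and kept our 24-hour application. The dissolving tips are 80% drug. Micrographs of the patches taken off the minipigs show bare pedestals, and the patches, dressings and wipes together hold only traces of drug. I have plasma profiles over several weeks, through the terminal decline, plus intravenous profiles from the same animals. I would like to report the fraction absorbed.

**Accepted answer**

Yes, you can. The time to worry about carrying a rat schedule into minipigs is when heavily loaded, poorly soluble tips are still attached at removal. They can hydrate slowly in living pig skin and come out with the patch, leaving next to no depot. Your pedestals were bare after wear on the live animals, with hardly any drug recovered outside the skin. The tips had therefore transferred, as your prolonged profiles also indicate, and there is no reason to add longer applications.

Work out the area under each plasma curve by the trapezoidal method, and extend it to infinity by adding the last measurable concentration divided by the terminal rate constant. Check as usual that this extrapolated portion is small. For each animal, calculate:

F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose).

Multiply F by the load to get the amount absorbed, and present the individual values with their mean and spread. Describe the result as systemic bioavailability for this formulation after 24 hours of wear.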